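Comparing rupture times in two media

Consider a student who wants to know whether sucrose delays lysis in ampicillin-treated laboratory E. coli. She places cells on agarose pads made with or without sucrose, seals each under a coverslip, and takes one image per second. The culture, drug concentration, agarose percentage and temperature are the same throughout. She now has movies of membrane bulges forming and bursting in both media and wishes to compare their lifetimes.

A direct comparison is appropriate. Bulge lifetimes can mislead when medium is perfused over cells, because moving liquid can detach bulges, which stop enlarging and persist. A perfused treatment then needs a control with matching flow. Here, both samples lie on sealed pads. There is no current to remove bulges, and the pad without sucrose is already the matched control.

Start timing each bulge when its fitted radius exceeds a fixed, resolvable value, such as 0.2 μm. Stop at rupture, and read the final radius from the frame before. Where a cell has several bulges, use the first that bursts. Count events lasting under one second separately. A bulge still intact when observation ends is censored, meaning that its lifetime is known only to exceed the time observed.

Plot a survival curve for each medium. Because lifetimes are roughly exponential, use bootstrap intervals and a distribution-free comparison that allows censoring, such as the log-rank test. A reproducible delay can be attributed to the added sucrose.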